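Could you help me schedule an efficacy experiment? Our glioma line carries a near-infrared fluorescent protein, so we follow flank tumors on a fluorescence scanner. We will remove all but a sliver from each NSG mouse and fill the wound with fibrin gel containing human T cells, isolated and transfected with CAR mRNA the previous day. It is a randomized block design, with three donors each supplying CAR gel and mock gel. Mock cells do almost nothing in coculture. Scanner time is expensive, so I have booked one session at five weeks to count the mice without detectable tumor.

Move most of your scanner time to the first eight days. Your mock gel puts unexpanded human T cells directly on a tiny remnant, and in that position they can eliminate something like 80–100% of tumors within a few weeks. Quiet cocultures do not exclude this. By week five both groups may be blank, even if your CAR works. Its best chance to stand out is days 2–8, before expression fades and control tumors begin shrinking.

Here is the order I would work in.

1. Decide whether you can expand the cells for about five days. Expect perhaps half of the controls still to clear, but with less graft-versus-host disease.
2. Run a small pilot with every donor. The background estimate is thinly supported, its mechanism is unsettled, and the timing is established only for two doses of expanded cells. Measure how long the CAR persists and when mock gel starts shrinking tumors. Also confirm that the remnant is measurable above wound and gel autofluorescence.
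3. Lock the window, and define the primary outcome as the change in log fluorescence from the postoperative scan to its last day.
4. Take the standard deviation of that change, σ, from the pilot and choose a worthwhile difference, Δ. You need about 16(σ/Δ)² + 1 animals per group, so a ratio of 0.75 means ten. Distinguishing 95% from 85% clearance would take around 140.
5. Aim for about 90% removal, apply a preset range for residual signal, and randomize within donor.
6. Add saline gel and irrelevant-CAR gel.
7. Scan every second day through day 8, then model the change with treatment and donor as factors. Claim targeting only if CAR gel outperforms both mock and irrelevant-CAR gel. Outperforming saline is insufficient.

Keep your five-week booking as a secondary look at durability.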